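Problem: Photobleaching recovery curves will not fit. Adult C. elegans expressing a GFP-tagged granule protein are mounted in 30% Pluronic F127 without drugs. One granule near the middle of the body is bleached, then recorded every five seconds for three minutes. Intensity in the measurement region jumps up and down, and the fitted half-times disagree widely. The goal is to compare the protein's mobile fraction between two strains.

Likely cause: The granule is leaving the measurement region. This gel holds larvae, but adults crawl roughly 120 µm per five-second interval. They also roll, and alignment cannot restore a granule that has left the focal plane.

Remedy: Remount with enough compression for the glass to grip the body. Spacers of 40 µm still allow around 24 µm per interval, whereas 30 µm spacers bring that to 1–2 µm.

1. Stir uniform 30 µm polystyrene beads into 30% w/v F127 at 4°C.
2. Put the worms in 10 µL of buffer on a slide, and spread suspension around them and on a coverslip.
3. Within two minutes, press the coverslip onto a single bead layer, displacing the buffer. This takes adults 60–80 µm wide to half their diameter or a little under.
4. Let it set at room temperature, and finish within ten minutes, which worms tolerate well.

Verification: Not every lab gets the same stillness, so film unbleached granules first. Shifts of tens of microns suggest too wide a gap. Shifts of a few microns are normal and should be registered out before fitting.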